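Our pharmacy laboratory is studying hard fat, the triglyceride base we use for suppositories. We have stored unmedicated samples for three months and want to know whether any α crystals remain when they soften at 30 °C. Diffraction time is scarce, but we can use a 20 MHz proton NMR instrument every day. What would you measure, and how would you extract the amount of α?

Avoid giving each phase just one curve, since leftover β/β′ signal can then appear as abundant α. Collect an FID continuing into CPMG echoes, and fit non-negative weights to preset families. Permit α Gaussians, exp[−½(t/T)²], only between 11 and 13 µs. Assign damped sincs (0.145–0.190 rad/µs, damping set from a stable reference) and fast exponentials (17–45 µs) to β/β′. Let other exponentials cover semisolid, 50 µs–2 ms, and liquid, 2 ms–1.2 s. Divide α's weight by the total. Small values may be spurious, and hard fat needs its own validation, so spend your diffraction time there.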